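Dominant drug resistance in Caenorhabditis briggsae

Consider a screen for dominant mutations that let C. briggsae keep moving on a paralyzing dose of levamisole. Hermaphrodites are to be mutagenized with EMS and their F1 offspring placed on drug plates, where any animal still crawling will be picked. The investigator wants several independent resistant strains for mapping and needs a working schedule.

The schedule should be built around the age of the parents. Young adults are convenient, but in C. elegans selections for dominant unc-17 suppressors, most fertile F1 candidates from treated adults yield no mutant line. Those from parents treated at L1 to L3 nearly always yield one. The failures are probably mosaics, in which the tissues responsible for the phenotype carry a mutation that the germline lacks. Although the effect has not been established for drug resistance or in C. briggsae, staging is cheap enough to adopt here.

Bleach gravid hermaphrodites and leave the eggs to hatch overnight in M9 buffer. Feed the arrested larvae until they reach the chosen stage, no later than L3, and expose them to 0.05 M EMS for 4 hours. Distribute them over many plates, keeping each plate's offspring separate during selection. Resistant animals from one plate may be siblings, so they count as a single isolate.

Finally, let each resistant F1 reproduce alone and test its F2 on levamisole. A heterozygote should give about three-quarters resistant progeny. Discard candidates that give none, and map one transmitting line per parental plate.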